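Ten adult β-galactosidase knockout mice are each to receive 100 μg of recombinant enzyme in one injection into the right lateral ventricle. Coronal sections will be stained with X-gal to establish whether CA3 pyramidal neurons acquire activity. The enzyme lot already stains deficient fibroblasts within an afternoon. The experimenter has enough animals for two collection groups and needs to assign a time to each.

A neuron stains only after enzyme has left the ventricle, crossed tissue, entered the cell and accumulated above the detection threshold. Fibroblast uptake omits the journey, while fluid turnover and bulk distribution say nothing about accumulation in neurons. All three therefore suggest too short a wait.

Arrival sets the lower bound. Staining remains mainly perivascular through 24 hours and appears in hippocampal neurons by about 48. This estimate has limited, qualitative support and does not locate the peak.

Decay sets the cost of waiting. If internalized activity halves every H days, then t days contain t/H halvings, leaving the fraction 2^(−t/H). Taking the fibroblast half-life of about nine days gives 86% after two days and 73% after four, although neurons may differ.

The risks are thus unequal. Collecting early can miss the entire neuronal signal, whereas waiting four days probably costs about a quarter. Assign the main group to 48 hours and the remainder to 72 to 96 hours as a check for slower arrival. Score CA3 separately from vessels, and answer vessel-only staining with later collection.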